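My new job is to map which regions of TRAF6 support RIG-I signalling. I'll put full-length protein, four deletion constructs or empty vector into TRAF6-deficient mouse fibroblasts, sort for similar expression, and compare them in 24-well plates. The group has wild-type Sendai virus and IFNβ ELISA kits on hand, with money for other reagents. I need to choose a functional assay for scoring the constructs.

Mapping depends on a gap between having the protein and lacking it, and the handiest stimulus is one that acts against the pathway as well as setting it off. A stimulus of that sort may change which components limit the output. The signal can then be large while the gap is nil.

My gap is full-length TRAF6 versus empty vector. With wild-type Sendai, I should expect plenty of interferon from both. Its C and V antagonists are plausibly responsible, though the mechanism hasn't been settled. Every deletion would look functional, and I'd conclude that none of the regions matters.

So I can't score by wild-type Sendai interferon, which stays normal even though TRAF6 contributes. I'll request established C- or V-deficient strains and first compare full-length with empty vector, running wild-type virus alongside at the same dose and time. With the mutants, empty vector should show a partial interferon loss and little or no IL-6 induction, and full-length protein should rescue both.

Once that holds, I'll score the deletions by IL-6, IFNα and IFNβ, confirming with Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Before calling any region unnecessary, I'll check the branches separately, using IκBα transcripts for NF-κB, dimers for IRF3, and a non-α4 IFNα time course with early samples for IRF7.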